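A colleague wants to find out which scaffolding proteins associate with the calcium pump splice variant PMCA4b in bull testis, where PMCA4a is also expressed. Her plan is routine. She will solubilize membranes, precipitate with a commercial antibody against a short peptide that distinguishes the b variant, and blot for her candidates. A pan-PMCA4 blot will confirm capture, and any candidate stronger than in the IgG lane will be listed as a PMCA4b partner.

A quick reading could credit PMCA4b with partners of PMCA4a, and the pan-PMCA4 blot would not expose the mistake. The nominally LAMP2B-specific antibody ab18529 precipitates substantial LAMP2A, and her reagent might be similarly unselective.

She should run anti-PMCA4b, anti-PMCA4a and IgG pulldowns from equal portions of extract, then probe the input and eluates for her candidates and specifically for PMCA4a. If PMCA4a exceeds background in the PMCA4b eluate, cells lacking only PMCA4a are worth trying next. I would approve the plan with that blot added and with shared partners left unassigned whenever capture is mixed.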